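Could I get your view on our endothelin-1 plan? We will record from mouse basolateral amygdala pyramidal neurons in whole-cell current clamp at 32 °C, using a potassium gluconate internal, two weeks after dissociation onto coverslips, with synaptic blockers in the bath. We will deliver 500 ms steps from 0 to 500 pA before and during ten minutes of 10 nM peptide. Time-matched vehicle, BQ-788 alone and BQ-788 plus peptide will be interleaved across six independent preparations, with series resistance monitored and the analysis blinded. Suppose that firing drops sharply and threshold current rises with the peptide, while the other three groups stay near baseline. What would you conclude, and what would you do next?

That pattern would be good evidence that endothelin-1 reduces excitability through ETB receptors somewhere in the culture. Rundown during whole-cell dialysis should also appear with vehicle, so it would not explain the drop. Series resistance monitoring covers deteriorating access, and the flat response to BQ-788 alone argues against the antagonist merely cancelling the effect by exciting the cells. Interleaving and blinding across six preparations make a batch artefact unlikely.

The uncertain part is which cell carries the receptor. Synaptic blockers are taken to isolate a direct action because they remove fast input from other neurons, and that reasoning requires the remaining cells to be unresponsive. After two weeks, your coverslips probably contain plenty of astrocytes unless you have suppressed them. Astrocytes express ETB abundantly, and 10 nM peptide could readily trigger release of ATP, its conversion to adenosine, and opening of neuronal potassium channels within ten minutes. Ordinary synaptic blockers would leave that route intact, while bath BQ-788 would abolish it. All four groups would look just as you describe.

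I cannot say that the glial route is the likelier one, but these recordings would not distinguish it. An adenosine antagonist would test only one possible messenger, and blocking G proteins through the pipette would interrupt both direct ETB signalling and many indirect signals.

I would report an ETB-dependent reduction in excitability with the responding cell unresolved. Next, delete Ednrb in a sparse subset of neurons, for example with low-titre synapsin-driven Cre and a fluorescent marker in floxed cultures, and repeat the protocol against marker-only controls. Loss of the response in deleted neurons surrounded by intact glia would support a direct action. If it persists despite confirmed deletion, astrocytes become your leading candidate.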